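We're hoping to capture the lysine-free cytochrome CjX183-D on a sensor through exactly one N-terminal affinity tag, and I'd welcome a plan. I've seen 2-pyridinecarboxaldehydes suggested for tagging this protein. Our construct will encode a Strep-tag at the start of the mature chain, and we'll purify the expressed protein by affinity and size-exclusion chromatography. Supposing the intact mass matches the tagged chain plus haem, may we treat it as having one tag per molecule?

Treat it as singly tagged and go on to the capture experiment. Your tag is encoded in the gene, so its number and position are fixed when the chain is translated. A matching intact mass is the usual confirmation that the protein has been processed correctly and carries its haem.

The difficulty with CjX183-D belongs to chemical labeling with 2-pyridinecarboxaldehydes. Those reagents are intended to modify just the N-terminus, but they leave around a quarter to two-thirds of this cytochrome with two labels, even after dialysis. Anyone taking that route needs to count labels on the dialyzed product and see how well they last during use. Your preparation never meets such a reagent, so that side reaction cannot occur, whatever its mechanism. The tag is joined through the ordinary peptide backbone.

Express the construct, run the two purification steps, and take the mass spectrum you already intended. Then exchange the protein into running buffer, measure its concentration, and load the sensor by your normal procedure.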